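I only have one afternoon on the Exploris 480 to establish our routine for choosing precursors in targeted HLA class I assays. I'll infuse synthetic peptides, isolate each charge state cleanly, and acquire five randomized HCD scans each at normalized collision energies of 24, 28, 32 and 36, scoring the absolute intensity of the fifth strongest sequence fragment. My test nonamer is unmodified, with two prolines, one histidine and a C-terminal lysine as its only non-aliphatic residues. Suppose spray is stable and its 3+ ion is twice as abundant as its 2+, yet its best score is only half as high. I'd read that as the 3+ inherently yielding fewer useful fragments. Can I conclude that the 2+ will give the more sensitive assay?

Let's see what could produce that result. Stable spray and randomized scans take care of drift, and clean isolation rules out borrowed fragments. Orbitrap intensities are scaled for injection time, so different fill times shouldn't create the gap. The detector does respond to charge, so twice the precursor signal may mean only about a third more ions, but the 3+ would still be losing despite having more to work with.

Could it really give fewer useful fragments? Certainly, since prolines can funnel cleavage into a couple of channels and starve the fifth strongest ion. But to call that inherent, we'd need to have seen each charge state near its own best energy, and all we have is the best of four shared settings.

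So where do the protons sit? In the 2+, the lysine and histidine can each hold one, and it takes some energy to move a proton onto the backbone. In the 3+, the third has only the N-terminus or the backbone available, and charge repulsion helps mobilize it. Add two prolines, with easy cleavage on their N-terminal sides, and I'd expect a much more fragile ion.

Doesn't normalized collision energy allow for that? It adjusts for m/z and charge, but knows nothing about sequence. The lower voltage applied to the 3+ is roughly offset by its extra charge, so both ions collide with similar energy despite probably having quite different thresholds. That means 24 to 36 could straddle the optimum for the 2+ while lying entirely above it for the 3+, whose sequence ions would be breaking down further into internal, immonium and other small fragments. A best score at 24 with little surviving precursor would point that way.

Could that hide a factor of two? For the fifth strongest fragment, quite plausibly. It doesn't mean the 3+ will win, but your routine could end up discarding good precursors, and extra infusion scans take only minutes.

So no, I wouldn't conclude yet that the 2+ is more sensitive. Extend the series down to about 10 for both charge states, in steps of two, going further if a maximum still sits at an edge. Then choose the precursor by comparing scores at each ion's own peak.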